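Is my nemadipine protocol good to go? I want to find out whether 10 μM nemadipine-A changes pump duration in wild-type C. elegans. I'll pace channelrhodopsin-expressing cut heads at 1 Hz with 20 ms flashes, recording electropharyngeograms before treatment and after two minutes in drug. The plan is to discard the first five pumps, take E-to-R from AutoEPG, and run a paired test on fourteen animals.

Best answer: Ask whether the interval you extract covers everything you mean by "duration". When a measurement closes while part of the system is still working, a treatment can prolong that work and still yield a convincing null.

Your interval closes at R, when the corpus repolarizes. The terminal bulb carries on until the little r spike. Under your conditions, this L-type antagonist can lengthen the full pump while E-to-R shows no significant change, so you risk reporting no effect where there is one. The evidence is thin and other labs' results are mixed, so see what your own traces show.

Keep the recording protocol and add a scoring step. AutoEPG finds r unreliably, so code the files and mark it yourself. It points the same way as R and may be delayed, so search right up to the next pump. Leave doubtful ones as missing, and give the scorable fraction before and after drug. Then compare per-animal E-to-r with a two-sided paired test, since blocking a calcium channel need not shorten the pump.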